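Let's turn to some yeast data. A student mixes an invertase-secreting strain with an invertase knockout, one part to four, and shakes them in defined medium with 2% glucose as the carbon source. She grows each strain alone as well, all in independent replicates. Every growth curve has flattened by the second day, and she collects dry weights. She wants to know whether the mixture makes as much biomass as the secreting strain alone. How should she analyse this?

You might hesitate at eighty percent knockouts. When would that be trouble? It matters when an essential nutrient comes only through a shared enzyme. Then producers pay for digestion, everyone eats, and yield can crash, as it can for Bacillus living on protein. On sucrose, we'd want several ratios and sugar concentrations before generalising.

But she used glucose. Both strains import it directly, and invertase has no part in feeding them. The knockouts aren't relying on their neighbours for anything.

So she does the ordinary thing. Her curves have already levelled off, which makes the endpoint fair. She subtracts the filter weights, divides by the volume sampled, and reports the difference between mixture and pure producer with a confidence interval, using independent cultures as replicates. I'd expect little difference.

Labs do get mixed results with such cultures in different organisms, so she should check that expectation against the knockout-only flasks she already has. They ought to grow about as well as the producer. Then she can take her comparison at face value.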